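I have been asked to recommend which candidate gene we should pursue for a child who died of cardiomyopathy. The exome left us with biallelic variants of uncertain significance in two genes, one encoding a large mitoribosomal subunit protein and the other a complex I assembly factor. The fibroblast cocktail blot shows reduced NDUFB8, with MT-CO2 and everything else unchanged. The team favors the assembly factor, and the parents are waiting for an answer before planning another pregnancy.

The ranking depends on complex IV really being intact, and I haven't seen that demonstrated. It is tempting to argue that a damaged mitoribosome would have lowered mtDNA-encoded MT-CO2. But that band can survive in fibroblasts with real complex IV deficiency, even when the illness is lethal. Nobody knows how often, so I won't score it against the ribosomal variants.

First I need respiratory chain enzyme activities and a separate blot for nuclear-encoded COX4, with several controls. Complex IV activity under our reference range, alongside the complex I defect, would mean combined deficiency and favor the ribosomal gene. A reproducible fall in COX4 would point the same way. Normal results would clear complex IV only in these cells, since the heart may be worse affected.

Then I will test causation by giving patient and control cells either wild-type cDNA or a control vector, and calculating patient/control ratios within each vector. Deficits due to that gene should improve only with its cDNA, while MT-CO2 may never move. Until then, both candidates stay open.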